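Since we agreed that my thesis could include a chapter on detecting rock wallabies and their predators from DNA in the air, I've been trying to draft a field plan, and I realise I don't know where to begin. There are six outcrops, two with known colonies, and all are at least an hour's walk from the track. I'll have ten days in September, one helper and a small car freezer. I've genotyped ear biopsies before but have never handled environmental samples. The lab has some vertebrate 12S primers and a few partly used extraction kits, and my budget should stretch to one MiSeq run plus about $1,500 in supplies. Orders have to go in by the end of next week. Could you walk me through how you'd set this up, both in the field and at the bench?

I'd use battery-powered fan samplers plus passive collectors of dry sterile cotton gauze, with the known colonies as positive controls. Skip sticky collectors: paraffin gauze tends to recover fewer species, and adhesive plate seals can give off-target PCR bands.

1. Order six fans, power banks, filters, 7.5 cm gauze squares, steel rings, gloves, Longmire's buffer, polymerase, beads, indexes and human blocker. Buy a fresh DNeasy Blood & Tissue kit, since other kits can recover far fewer species from cotton. First check that your primers have adapter tails and match wallabies and predators.
2. Pilot both collectors at a captive colony before September.
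3. Run three samplers and at least twelve ring-mounted gauzes per outcrop near shelters for 48 hours, two outcrops at a time, recharging between rounds. Include a blank of each type per outcrop and collect scats as backup.
4. Transfer filters with bleached, rinsed forceps into Longmire's, which travels unrefrigerated. Bag gauzes individually and freeze at the car.
5. Extract somewhere that has never held wallaby tissue or amplicons. Run four 40-cycle PCRs per sample and sequence with all blanks.

Treat negatives as inconclusive, especially if the known colonies go undetected.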